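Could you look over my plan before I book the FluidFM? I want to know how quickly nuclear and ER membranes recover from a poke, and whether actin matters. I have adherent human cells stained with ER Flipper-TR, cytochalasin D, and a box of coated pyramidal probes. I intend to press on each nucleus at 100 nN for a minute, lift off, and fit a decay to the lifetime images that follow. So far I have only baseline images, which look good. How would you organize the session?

Change the probe first. Your decay fit assumes that lifting off unloads the cell, but pulling a pyramid out of a deep indentation appears to stress it again. Expect envelope and ER lifetimes to climb above their indented values, even with antifouling coating. Pyramids can also mask the actin effect you want to see.

1. Use sharpened cylinders, with a 1 µm aperture and a 50° bevel. After these withdraw, lifetime stays level or falls slightly. They load the contact site more and the ER less, probably because they displace less volume. If you also run pyramids, match the cantilever stiffness.

2. Run a force series, approaching at 1 µm/s. Expect puncture around 10–50 nN with cylinders and 50–100 nN with pyramids, and count 150 nN as penetrating. Cylinders may show a dip in envelope lifetime at puncture, while pyramids may not.

3. Image drug and vehicle cells before contact, throughout the hold, immediately after retraction and about five minutes later. Allow 18–40 seconds per image, and keep hold time and retraction speed constant.

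4. Outline the envelope, ER and contact site separately. Fit a two-exponential reconvolution, fix the short component within each image, and report the long one.

5. For each cell and region, calculate loading as indented minus baseline lifetime. Calculate withdrawal as the first value after retraction minus the last in contact. Never fit a positive withdrawal value as passive relaxation.

6. Compare any rise with drift in untouched cells and creep in cells kept indented for the same total time. The dye reports lipid packing, so even a rise beyond both does not prove a mechanical cause.

With cylinders, look for a higher envelope lifetime under cytochalasin D than under vehicle. These expectations rest on limited evidence, so spend your first session measuring the size and duration of the responses in your own cells.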